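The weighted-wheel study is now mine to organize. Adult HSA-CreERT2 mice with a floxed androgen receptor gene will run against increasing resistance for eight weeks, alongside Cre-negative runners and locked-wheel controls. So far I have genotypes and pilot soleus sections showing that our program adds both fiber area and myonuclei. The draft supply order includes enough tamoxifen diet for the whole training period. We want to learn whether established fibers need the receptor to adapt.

A quick run of this design could credit established fibers with a defect that belongs to progenitors. Added myonuclei tell me that our wheels recruit satellite cells. As their descendants differentiate, they activate the skeletal actin promoter, and dietary tamoxifen could remove the receptor from them, probably ahead of fusion. If they then fused poorly, I might see smaller fibers, weaker Akt signaling and more fibrosis without any fault in the original fibers.

The calendar therefore matters most. I'll give five daily doses, starting eighteen days before the wheels unlock. That leaves a two-week gap, which is a cautious guess that I'll stretch if the protein is slow to disappear. From the first run until harvest, the mice get no drug.

I'll verify the knockout in untrained muscle, because receptor transcripts in runners could come from newcomers even if Cre worked perfectly. Then I'll locate restored transcripts within fibers by in situ hybridization. BrdU in single sections would miss many fibers that had accepted a nucleus. The fraction of myonuclei still unrecombined is about 1 − e × N0/N1, with e the starting recombination efficiency and N0 and N1 the nuclei per fiber in sedentary and trained mice. Supposing e were 0.9 and nuclei rose by a quarter, that would be 0.28. With considerable re-expression, I couldn't call the receptor dispensable.

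The case for progenitor deletion is indirect, comes from surgical overload, and isn't consistent across labs. I'll test it by sorting myogenic cells, differentiating ones included, after three to seven days of running. Any tamoxifen-dependent recombination means a longer gap.

Cross-sectional area will be my growth measure, since mass can mislead. I'll look for new fibers with embryonic myosin at about one week, before the marker fades. Should masking seem likely, I'll add a separate group on continuous tamoxifen, read it as a combined fiber and progenitor knockout, and compare it with Pax7-CreERT2.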